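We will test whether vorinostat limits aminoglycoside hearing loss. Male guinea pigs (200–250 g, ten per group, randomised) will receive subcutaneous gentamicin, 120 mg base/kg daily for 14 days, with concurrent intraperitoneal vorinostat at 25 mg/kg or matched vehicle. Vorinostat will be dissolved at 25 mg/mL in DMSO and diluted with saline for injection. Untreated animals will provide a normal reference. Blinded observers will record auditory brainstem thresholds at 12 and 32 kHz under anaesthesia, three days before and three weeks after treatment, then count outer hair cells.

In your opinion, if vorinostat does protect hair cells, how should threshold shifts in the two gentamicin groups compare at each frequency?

Gentamicin enters cochlear hair cells and kills outer hair cells first at the base, with damage spreading towards the apex. Because the base encodes high frequencies, thresholds at 32 kHz should rise earlier and further than those at 12 kHz. By three weeks after treatment, the remaining shift should mostly reflect permanent injury.

The solvent deserves a thought, since this formulation delivers 1 mL/kg of DMSO, about 1.1 g/kg daily, and DMSO can scavenge radicals and affect membranes. However, the matched vehicle group receives the same amount on the same schedule, so any solvent effect is shared and cannot by itself mimic protection by vorinostat. To hide a benefit, it would have to nearly abolish the injury or make it overwhelming, and neither is likely at this dose. The comparison is sound.

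If vorinostat protects hair cells, threshold shifts should be smaller with vorinostat than with vehicle at both frequencies. At 32 kHz, expect a large shift in the vehicle group, roughly several tens of decibels, and a reduced but probably still measurable shift with vorinostat. At 12 kHz, expect a milder shift with vehicle and thresholds closer to baseline with vorinostat. The gap in decibels will probably be larger at 32 kHz, where there is more loss to prevent. Outer hair cell counts should agree, with better survival in the basal turn of vorinostat-treated animals, while untreated animals should show essentially no threshold shift.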